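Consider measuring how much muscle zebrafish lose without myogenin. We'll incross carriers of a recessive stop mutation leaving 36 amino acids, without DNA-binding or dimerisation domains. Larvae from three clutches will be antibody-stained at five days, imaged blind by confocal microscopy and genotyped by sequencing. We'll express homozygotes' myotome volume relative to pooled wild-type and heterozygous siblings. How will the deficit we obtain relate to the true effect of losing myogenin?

Myogenin acts by dimerising and binding DNA, so a 36-amino-acid fragment lacking both domains should neither function nor interfere with the normal protein. Homozygotes are effectively null, while heterozygotes retain one working copy. Since carriers will make up about two thirds of our control pool, we might wonder whether they lower the baseline. That would require them to have appreciably less muscle, whereas a recessive mutation leaves them essentially normal. Even a subtle effect would matter little. As a rough illustration, if carriers were 5% smaller, the pooled baseline would fall by about 3%, and a true deficit of 40% would read as 38%.

We can therefore expect our measured deficit to match the true effect of losing myogenin on myotome volume at five days, within sampling error. Siblings share background and rearing conditions, blind imaging guards against observer bias, and pooling gives us about three controls per mutant. We will report the percentage reduction with its confidence interval, comparing larvae within clutches.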